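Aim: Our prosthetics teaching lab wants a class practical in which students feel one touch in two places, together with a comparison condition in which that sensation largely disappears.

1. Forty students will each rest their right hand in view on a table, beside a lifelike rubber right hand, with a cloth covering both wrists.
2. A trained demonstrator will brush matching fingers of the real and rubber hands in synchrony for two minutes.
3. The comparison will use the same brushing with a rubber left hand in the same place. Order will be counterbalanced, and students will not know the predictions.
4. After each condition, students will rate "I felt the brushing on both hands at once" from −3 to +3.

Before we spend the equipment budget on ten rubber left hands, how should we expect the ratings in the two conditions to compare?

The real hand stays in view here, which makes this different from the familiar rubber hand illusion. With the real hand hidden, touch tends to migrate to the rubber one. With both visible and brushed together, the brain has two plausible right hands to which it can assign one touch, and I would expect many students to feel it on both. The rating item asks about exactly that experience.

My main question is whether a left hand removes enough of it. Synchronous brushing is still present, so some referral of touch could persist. What, then, does the swap actually take away? A thumb on the wrong side makes the model a poor candidate for the end of the right arm, so I expect students to feel less that it belongs to them. Yet they will be rating where they feel brushing, and nothing guarantees that this falls along with ownership. They still watch a nearby, realistic finger being stroked in perfect time with their own. Someone could quite consistently say that the hand is not theirs and that the touch seems to be on it too.

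The practical needs the doubled touch to largely disappear, and there is a real risk that the two conditions will instead give similar ratings. Forty students and counterbalancing cannot rescue a comparison that changes the wrong experience. I would keep the budget and use asynchronous brushing on the rubber right hand, which removes the shared timing. Trying that on a few uninformed volunteers first will show whether the contrast is clear enough for a class.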